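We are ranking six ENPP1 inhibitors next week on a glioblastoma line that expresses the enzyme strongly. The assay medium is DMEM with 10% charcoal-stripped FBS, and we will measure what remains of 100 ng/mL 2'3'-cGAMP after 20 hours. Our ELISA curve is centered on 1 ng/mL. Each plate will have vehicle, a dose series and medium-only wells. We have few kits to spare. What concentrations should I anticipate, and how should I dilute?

Anticipate roughly the full 100 ng/mL in both the medium-only and the fully inhibited wells, and dilute them 1:100, just like time zero. You might expect serum ENPP1 to empty the medium-only wells, as happens with ordinary FBS. However, stripped FBS can be inactive against cGAMP, although the treatment is intended to remove small molecules. Loading those wells nearly neat would waste them above the curve.

1. Test your lot overnight without cells beforehand, since the evidence does not cover every supplier or stripping process. Recovery should be almost complete.
2. Rinse away the growth medium, give the compounds a 30-minute head start in assay medium, then add cGAMP and take a baseline sample. Do not add a background inhibitor to protect the substrate, because it would block your target.
3. Read vehicle and intermediate doses at 1:100 and also at a lower dilution, such as 1:10.
4. Express each endpoint as a fraction of baseline. Plot 1 − (fraction with cells / fraction in medium alone) against dose, and rank compounds by the concentration that halves the loss seen with vehicle.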